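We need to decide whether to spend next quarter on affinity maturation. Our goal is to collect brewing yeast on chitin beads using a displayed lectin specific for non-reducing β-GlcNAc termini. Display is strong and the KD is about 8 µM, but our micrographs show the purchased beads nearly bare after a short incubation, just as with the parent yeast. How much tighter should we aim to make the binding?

Those images cannot set an affinity target. Your present lectin may suffice, because untreated beads seem to offer too few accessible ends for avidity to work.

First create more ends by partially digesting the beads with an endo- and exochitinase mixture. Conditions need testing, so sample several digestion times, keep preparations with intact beads, and rinse away the inhibitory sugars released. Compare displaying and parent yeast on these and on untreated beads. If only displaying cells coat the digested beads, develop the mildest effective pretreatment before paying for protein engineering.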